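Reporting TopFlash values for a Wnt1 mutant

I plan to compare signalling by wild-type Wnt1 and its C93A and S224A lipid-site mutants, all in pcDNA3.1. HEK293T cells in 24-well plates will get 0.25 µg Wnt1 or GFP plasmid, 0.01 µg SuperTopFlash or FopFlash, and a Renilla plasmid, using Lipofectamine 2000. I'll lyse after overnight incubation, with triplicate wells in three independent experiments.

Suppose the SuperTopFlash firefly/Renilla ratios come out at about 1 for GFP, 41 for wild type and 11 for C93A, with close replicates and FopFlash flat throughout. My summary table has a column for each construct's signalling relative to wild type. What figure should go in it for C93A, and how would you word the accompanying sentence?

The GFP ratio of 1 represents reporter activity without added Wnt1, so it should be subtracted from both values. Wild type adds 40 units and C93A adds 10, giving 25%. The uncorrected ratio, 11/41 or 27%, is similar but credits the mutant with basal activity. Flat FopFlash values support a TCF-dependent response.

C93A might accumulate or be secreted less well than wild type, and Renilla would not correct for this. Roughly fourfold less available protein could explain the whole difference if the response were linear, and altered secretion is plausible for this mutant. That would matter for a claim about activity per molecule. The column, however, compares signalling by constructs at equal DNA input, which already includes any effects on folding, stability and secretion. The figure therefore stands, provided the wording assigns no mechanism.

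The table should give 25% for C93A, with a footnote defining wild type as 100% and GFP as 0%. A suitable sentence is: "In HEK293T cells transfected with equal amounts of plasmid, Wnt1 C93A produced approximately 25% of the wild-type SuperTopFlash response after Renilla normalisation and subtraction of the GFP baseline (11-fold versus 41-fold over GFP), while FopFlash activity was unchanged."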